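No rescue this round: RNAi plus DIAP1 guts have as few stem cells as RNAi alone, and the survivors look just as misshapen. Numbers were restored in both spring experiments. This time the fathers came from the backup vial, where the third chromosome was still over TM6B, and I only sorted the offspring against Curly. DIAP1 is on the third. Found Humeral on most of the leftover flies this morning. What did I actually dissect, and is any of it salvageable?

You most likely dissected a mixture dominated by RNAi-only guts. The fathers passed on either DIAP1 or TM6B, so Humeral offspring lack DIAP1, assuming the mothers carried no TM6B. Sorting against Curly only selected the second chromosome. This round therefore doesn't overturn your spring results.

You'd expect about half to be Humeral, so count the leftovers. A strong excess could mean that DIAP1 offspring survived poorly, or that the backup stock isn't what its label says.

I'd salvage it in this order:

1. Dissect any non-Curly, non-Humeral leftovers, inducing them first if needed. They should be true rescues, and their non-Curly, Humeral siblings make useful controls.
2. If you have unmounted guts, stain for DIAP1 or its tag, if it has one, to identify the overexpressers.
3. Plot the existing counts gut by gut. A minority with restored numbers would fit a mixture, but you can't assign genotypes from the outcome you're testing, so leave unidentified guts out of the rescue analysis.

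For the repeat, use the spring stock or select against both Curly and Humeral. Picking non-Tubby pupae is easier if your TM6B carries Tubby. If correctly sorted flies still don't rescue, check the backup for the transgene by PCR. Score shape separately from number, since DIAP1 may keep cells alive without making them look normal. For shape, include a DIAP1-only control and compare cells of similar area, because DIAP1 itself can enlarge intestinal stem cells, and larger ones tend to be more convoluted even without the RNAi.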